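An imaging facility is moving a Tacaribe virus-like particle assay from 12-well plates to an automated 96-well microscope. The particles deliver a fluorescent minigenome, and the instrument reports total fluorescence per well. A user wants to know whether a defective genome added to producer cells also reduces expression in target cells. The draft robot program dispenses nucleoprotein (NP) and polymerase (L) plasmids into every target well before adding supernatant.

**1. Which change to the program matters most, and why?**

Leave the primary target wells untransfected. Abundant NP and L give brighter images but can erase most of the visible inhibition, even when the particles contain less minigenome. The likely explanation is that the genomes no longer compete for scarce machinery.

**2. How should the wells be compared?**

Dispense each supernatant into both untransfected and supplemented wells. For each type, divide background-corrected fluorescence with the defective genome by that without it. Masking gives a quotient below one in untransfected wells and about one in supplemented wells. First verify that untransfected controls clearly outshine wells given supernatant from producers lacking L, and that they fade as the supernatant is diluted.

**3. What if the untransfected wells are too dim?**

Try a brighter readout, such as nanoluciferase. If helpers remain necessary, scale by area, using roughly one twelfth of the 12-well amount, then titrate and repeat the dilution check. Whether small doses also conceal inhibition is untested, so interpret a negative result cautiously.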